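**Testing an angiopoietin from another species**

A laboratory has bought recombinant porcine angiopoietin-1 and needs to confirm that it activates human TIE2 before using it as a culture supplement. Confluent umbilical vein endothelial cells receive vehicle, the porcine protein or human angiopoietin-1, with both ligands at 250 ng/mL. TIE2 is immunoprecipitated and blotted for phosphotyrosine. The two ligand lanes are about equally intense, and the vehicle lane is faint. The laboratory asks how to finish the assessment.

Replicate and quantify the blot, and accept the porcine protein as active if the result holds. Blotting becomes unreliable when a weak or poorly oligomerized ligand activates only a small amount of TIE2 at cell-cell contacts. The remaining receptor then pulls the average toward baseline, and a nearly flat lane must be followed by imaging the junctional ratio of phosphorylated to total TIE2. Here, however, the porcine lane matches that of a strong agonist. The response is plainly visible after averaging, so the ordinary procedure is sufficient.

1. Grow matched dishes to confluence and give them all the same medium changes.
2. Apply vehicle, porcine ligand or human ligand, keeping the original concentration and exposure time. Add the intended working dose if it differs.
3. Chill the dishes, rinse them, and lyse the cells in cold buffer containing protease and phosphatase inhibitors, including orthovanadate.
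4. Clear the lysates and immunoprecipitate TIE2 from equal amounts of protein.
5. Separate the precipitates by SDS-PAGE, transfer them, and probe for phosphotyrosine and total TIE2. Keep exposures within the linear range, since saturation can make unequal bands look alike.
6. Subtract local background and divide each phosphotyrosine band by its total TIE2 band. Compare that value with the vehicle and human ligand values on the same membrane.
7. Complete at least three independent experiments, counting each as one replicate.

A reproducible, large increase over vehicle supports the statement that this preparation activates human TIE2. Record the cells, lot, dose and exposure time alongside that conclusion. Similar bands at one concentration do not establish equal potency, which would require a dose series. For the question actually asked, microscopy of the junctions would add labor without changing the decision, and the protein's origin in another species is no reason to distrust a clear positive.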